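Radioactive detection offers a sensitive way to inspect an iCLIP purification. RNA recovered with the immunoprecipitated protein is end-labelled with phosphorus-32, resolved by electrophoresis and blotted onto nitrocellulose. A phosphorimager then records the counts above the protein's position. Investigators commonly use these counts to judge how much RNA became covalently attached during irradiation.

Whatever the label, those counts can include non-crosslinked RNA held by the membrane. Process equal unirradiated material alongside, subtract local background, and divide its counts by the irradiated counts over the same region of one unsaturated scan. Limited experience with biotin detection suggests a fraction around one tenth, sometimes exceeding one fifth. Test every product, because low RNA contamination can accompany high retention. Input-normalized eCLIP profiles are generally little affected, but iCLIP without an input may be less forgiving, so compare libraries across membranes against replicates.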